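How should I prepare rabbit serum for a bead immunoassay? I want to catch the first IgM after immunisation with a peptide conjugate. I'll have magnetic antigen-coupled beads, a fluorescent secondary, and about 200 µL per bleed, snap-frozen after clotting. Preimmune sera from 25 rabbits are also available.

Best answer: You're seeking a scarce target amid a great deal of other material, and such material can weaken detection. In peptide mass spectrometry, detergents that survive cleanup probably cost identifications in this way.

Your suspect is complement, which survives freezing. In mouse serum it can depress bead signals two- to tenfold, erasing weak responses while strong ones remain positive, so onset looks late. Results differ across labs and species, so rabbit needs its own test.

Heat aliquots of early, peak and preimmune sera at 56°C for 30 minutes, then compare them with unheated aliquots from 1:20 to 1:160. Dilution by itself may rescue abundant IgG, but don't count on it for faint IgM. If heating widens the gap between early and preimmune sera, use it throughout, starting at 1:20, with a cutoff from your 25 negatives heated identically.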